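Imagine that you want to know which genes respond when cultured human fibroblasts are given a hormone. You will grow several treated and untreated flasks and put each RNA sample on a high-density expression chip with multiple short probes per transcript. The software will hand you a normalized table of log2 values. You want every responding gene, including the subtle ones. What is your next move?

Most of you will say, "Run the tests." But on Affymetrix chips, normalized values can still run high or low depending on brightness. When chips differ in that pattern, you miss real changes and call false ones.

So draw a picture first. Put the difference between group means on the vertical axis and their average on the horizontal. That is an M-versus-A plot. Draw one for each chip too, against a reference made by averaging the central half of each probe set's values. Does the cloud curl away from zero?

If so, set the controls aside and find about five thousand probe sets that best hold their rank across all chips. Fit a lowess line through those same probe sets on every chip's plot, with a span of one quarter, and subtract it from all that chip's values.

Your list may grow or, with no fold-change cutoff, mostly disappear. A straightened plot cannot tell you which genes are right, so use external standards to check key hits, and to check the correction on other platforms. Then follow the picture: leave flat data alone, and correct curved data before testing.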